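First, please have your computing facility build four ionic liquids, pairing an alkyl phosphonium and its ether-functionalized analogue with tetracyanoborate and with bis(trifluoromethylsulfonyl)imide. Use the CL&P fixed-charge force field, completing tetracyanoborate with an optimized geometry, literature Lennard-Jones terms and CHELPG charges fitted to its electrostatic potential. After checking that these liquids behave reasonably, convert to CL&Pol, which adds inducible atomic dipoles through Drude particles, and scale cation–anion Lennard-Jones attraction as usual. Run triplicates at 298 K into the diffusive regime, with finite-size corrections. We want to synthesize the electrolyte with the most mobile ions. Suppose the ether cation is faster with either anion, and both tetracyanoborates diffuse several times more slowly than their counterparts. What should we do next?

A severalfold slowdown with tetracyanoborate would be surprising. It is a small, weakly coordinating anion, and its ethylmethylimidazolium salt is less viscous than the bis(trifluoromethylsulfonyl)imide equivalent. A phosphonium cation could change that order, but such a large reversal needs explaining before it guides a synthesis.

Sampling is an unlikely cause, since triplicates that reach the diffusive regime should scatter by far less than severalfold. Box size is also unlikely, because you correct for it, and the correction is usually tens of percent at most and has the same sign for all four liquids.

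What both slow liquids share is your newly assembled anion model. CHELPG fits the potential outside the ion, so the buried boron is poorly constrained, and quite different charge sets can fit almost equally well while behaving differently at contact. The nitrogen charges then meet Lennard-Jones terms that were not tuned alongside them, and Drude dipoles add further attraction. The usual scaling removes induction assumed to be hidden in those terms, but cannot repair a mismatched contact distance or charge. Since diffusion depends roughly exponentially on the barrier to exchanging neighbors, and thermal energy at 298 K is 2.5 kJ/mol, an extra 3 to 4 kJ/mol would slow it three to five times. Density could still look reasonable, and every replicate would inherit the error.

The ether comparison is safer. Each pair shares an anion, so much of that error should cancel, and the advantage also appears with the well-established anion model. Flexible ether chains commonly make phosphonium liquids more fluid, too.

I would keep the ether cation and leave the anion undecided, because the slowdown is more likely a parameter artifact than real. Next, simulate ethylmethylimidazolium with both anions under the same protocol and compare against measured diffusion or viscosity. If only tetracyanoborate comes out too sluggish, refit its charges and Lennard-Jones terms against quantum ion-pair energies, and rerun your candidates before choosing what to make.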